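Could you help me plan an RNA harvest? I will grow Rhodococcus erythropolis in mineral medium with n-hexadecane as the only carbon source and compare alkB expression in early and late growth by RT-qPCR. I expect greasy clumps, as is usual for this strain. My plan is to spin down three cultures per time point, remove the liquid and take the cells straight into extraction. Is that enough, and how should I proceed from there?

Digest the cells for an hour in concentrated lysozyme, and then purify the RNA with the RNA Solo silica column kit. This combination nearly always gives visible rRNA bands from Rhodococcus. Beating with 1–3 mm steel beads seldom does, even with that kit, and following lysozyme with TRIzol LS is known to fail in one strain.

Your harvest is fine as planned. Extra washing matters for cells grown on used frying oil, where unwashed pellets of some Rhodococcus strains mostly fail to yield RNA. Those pellets need Tween 80 and saline washes, plus SDS during lysis. Your carbon source is an n-alkane, and recovery from alkane-grown cultures is reliable without that treatment.

1. Prepare lysozyme at 40 mg/mL with RNase-free reagents, and bring a heating block to 37 °C before collecting any cells.
2. Centrifuge each culture, remove the liquid and transfer about 10 mg of wet cells to a clean tube.
3. Resuspend the cells in 100 µL of the lysozyme solution and incubate at 37 °C for 1 h. Most cultures need no SDS.
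4. Extract with RNA Solo according to the kit instructions.
5. Run each preparation on a gel. Expect a 23S:16S ratio near 1.5. A value below 1 sometimes occurs and suggests degradation.
6. Treat the RNA with DNase, then set up the RT-qPCR with controls lacking reverse transcriptase to reveal leftover DNA.

It has not been established that transcript levels hold steady during the warm incubation, so keep its timing identical for the early and late samples and state it in your methods.

Harvest your hexadecane cultures by plain centrifugation and put the unwashed cells straight into lysozyme.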